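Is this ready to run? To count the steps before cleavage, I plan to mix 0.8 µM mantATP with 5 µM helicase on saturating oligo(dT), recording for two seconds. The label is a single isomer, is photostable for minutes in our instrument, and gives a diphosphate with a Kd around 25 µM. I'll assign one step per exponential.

Bleaching won't matter over two seconds with so stable a label. My concern is that one signal adds up several species, whose changes can offset each other. Gene-knockdown screens suffer something similar: two strains differ only under mild knockdown, and averaging over all strengths nearly erases the difference.

In your case, five-sixths of the diphosphate will end up free and dim. That fall could cancel a conformational rise at the same rate, leaving you a step short.

Before running, find a rapidly binding, cleavable analog whose diphosphate Kd is well below the enzyme concentration you can reach. Deac-aminoATP is worth measuring. A Kd of 2 µM with 10 µM enzyme would hold 83%. If a slow phase matches quench-flow cleavage, repeat with similarly labeled ATPγS, checking that hydrolysis is negligible. Persistence would support placing that step before cleavage.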